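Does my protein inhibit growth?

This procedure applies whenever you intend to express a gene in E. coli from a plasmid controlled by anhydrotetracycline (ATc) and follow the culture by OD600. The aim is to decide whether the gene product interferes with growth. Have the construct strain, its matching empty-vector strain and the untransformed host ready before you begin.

1. Begin three independent cultures per strain in inducer-free medium. In CFT073 in LB, including 0.2 µg/mL ATc from the beginning slows carriers of empty pASK-IBA3plus or pASK-IBA5plus, which can be mistaken for an effect of your protein.
2. Wait for OD600 0.5, then add 0.2 µg/mL ATc, reserving an untreated portion. Timing is the key choice. In that system, waiting avoids measurable vector slowdown while strong inhibitors still arrest growth. Start here with other hosts, vectors or media too.
3. Track OD600 and check that treated and untreated empty-vector cultures grow alike. The untransformed host is insufficient as a control, because plasmid-free CFT073 is not significantly slowed even by early ATc.
4. Compare your construct with the empty vector induced at the same density, so that only the insert differs.
5. If you need more doublings to catch a subtle effect, first test the earlier induction time on the empty vector in your own medium and antibiotic. Adopt it if the curves with and without ATc overlap. Otherwise, stay at OD600 0.5.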